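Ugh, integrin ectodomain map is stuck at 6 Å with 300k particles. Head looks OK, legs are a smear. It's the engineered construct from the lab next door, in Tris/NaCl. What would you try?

Most likely the legs are moving, so more particles won't help. Mask the head and refine it locally, then run 3D classification without alignment on the upper legs. If the head stays at 6 Å, check for preferred orientation and try a 30° tilt.

Plain Tris/NaCl may also leave the metal sites underoccupied. For the bent form, add 1 mM each of CaCl2 and MgCl2. For the open headpiece, use 1 mM MnCl2, 0.2 mM CaCl2 and ligand, accepting mobile legs. Compare by negative stain before freezing.

Ask next door exactly what they engineered, since an activating mutation or cleaved clasp could explain the smear. If you need the legs, use a clasped or disulfide-locked bent construct. Otherwise, a headpiece fragment with a Fab is easier.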